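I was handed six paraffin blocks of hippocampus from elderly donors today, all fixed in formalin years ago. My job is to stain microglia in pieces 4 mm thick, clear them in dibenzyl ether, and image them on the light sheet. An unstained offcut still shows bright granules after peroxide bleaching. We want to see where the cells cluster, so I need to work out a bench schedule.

Those granules are probably lipofuscin, which copper keeps dim through weeks of staining and clearing. I can therefore quench before adding antibodies. Quenching afterward, as I do on slides, would suppress my microglial signal too. After bleaching and washing, I'll give three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, then two one-hour PBS washes and another overnight. Other labs report mixed results, so I'll first image treated and untreated offcuts identically, with no-primary controls, to see whether the granules fade while the cells stay bright.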